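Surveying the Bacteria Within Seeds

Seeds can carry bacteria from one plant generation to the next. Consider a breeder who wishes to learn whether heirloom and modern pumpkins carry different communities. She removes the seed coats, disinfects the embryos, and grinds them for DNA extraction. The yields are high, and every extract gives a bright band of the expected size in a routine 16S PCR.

Reading those bands as bacterial would be premature, since plastid and mitochondrial genes also amplify. Begin by sequencing trial libraries made with chloroplast-discriminating V5–V7 primers and size-selected to exclude the longer mitochondrial product. Host reads may almost vanish or still exceed 90%. Laboratories differ, so measure this in your own seeds. Where the host still dominates, supplement the first PCR with blocking oligos matching the rRNA genes of whichever organelles remain. Each needs a 3′ C3 spacer, so that it hinders host copying without acting as a primer. Sequence again to verify the improvement.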